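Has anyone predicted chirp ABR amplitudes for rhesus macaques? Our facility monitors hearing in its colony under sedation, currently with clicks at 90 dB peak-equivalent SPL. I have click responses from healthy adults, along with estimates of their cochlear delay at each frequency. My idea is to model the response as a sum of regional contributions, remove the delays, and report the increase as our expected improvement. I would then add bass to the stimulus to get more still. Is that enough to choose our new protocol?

That calculation would probably overstate the improvement, and it could favor the wrong spectrum. It assumes each region responds just as strongly to a chirp as to a click. At high levels, however, the base responds to low frequencies as well as its own. A click supplies both together, whereas a chirp spreads them out, and this is the likely reason basal responses get smaller.

Extra bass makes matters worse. In humans, expect an apical gain of around 40% with either white or pink stimuli, but a loss in the highest band that goes from slight with white to about a third with pink. Pink therefore gives less benefit, even for wave V. These figures are tentative and may not carry over to monkeys, so measure the balance yourself.

1. For each spectrum, generate a click and a chirp with identical energy and magnitude spectrum. Use your macaque delays, since the standard 4.54 × f^(−0.436) ms, with f in kHz, describes humans.
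2. Present both at your working level, alone and with spectrally matched highpass noise. Start with cutoffs of 0.5, 1, 2, 4 and 8 kHz, extending upward if your stimulus requires it.
3. Take differences between neighboring conditions to obtain each band's response to each stimulus.
4. Line up the two waveforms in every band and integrate their absolute amplitudes. Adapt the human windows, about 2–5 ms for wave I and 5–9 ms for wave V, to your animals' corresponding peaks.
5. Compute 100 × (chirp − click)/click, resampling animals for confidence intervals. Your shifting model cannot produce negative values, so these expose what it misses. See whether the gains and losses explain the unmasked response.
6. Before redesigning the sweep for wave I, look for an I–V interval that declines steadily with frequency, and for a larger wave I when bands are summed on its average latencies instead of wave V's. Validate any animal-specific alignment on unused trials.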